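Small fluorescence peaks from a mouse's neurons are easily misread as impairment. A newer, faster calcium indicator can give healthy animals much lower peaks than its predecessor, because brief flashes fall between frames and probably also because the signal builds up less.

Similarly, a simulation adjustment tuned on small alcohols weakens every hydroxyl's hydrogen bonding in glucose, making it seem less attracted to water than the usual, uncertain, reference suggests. In both cases, a standard retains the peculiarities of whatever it was set on.

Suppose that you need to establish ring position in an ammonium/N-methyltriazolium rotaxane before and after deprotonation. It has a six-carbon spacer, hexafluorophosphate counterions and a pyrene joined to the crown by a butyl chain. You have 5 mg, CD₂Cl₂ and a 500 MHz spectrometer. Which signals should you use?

The familiar standard here, an upfield N–CH₃ shift, was set on undecorated crowns, so your compound is the new indicator or the sugar. With a flexibly tethered porphyrin, that methyl moves about 0.6 ppm downfield, probably because switching loosens a fold that shielded it. Pyrene is untested, but might also make successful switching look like failure.

1. Assign both states, leaving the methyl's direction open.
2. Locate the ring by the triazolium C–H, its adjacent CH₂ and the CH₂ groups flanking the ammonium. Rough guides are +1.5, +0.7 and −1.2 ppm respectively, with positive meaning downfield.
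3. If these agree, accept switching even with a downfield methyl.
4. Switch a pyrene-free analogue. Any anomaly caused by the pendant should disappear.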